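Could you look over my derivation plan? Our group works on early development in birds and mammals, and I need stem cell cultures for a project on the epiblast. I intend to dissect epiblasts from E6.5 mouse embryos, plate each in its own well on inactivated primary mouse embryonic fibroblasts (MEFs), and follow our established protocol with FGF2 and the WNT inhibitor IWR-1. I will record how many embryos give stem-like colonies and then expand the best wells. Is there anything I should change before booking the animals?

Go ahead on your MEFs. Feeder choice becomes a serious problem when this kind of protocol is carried over to stage X chicken blastoderm cells. There, only about one embryo in ten gives stem-like colonies on primary MEFs, while most or all do on the STO fibroblast line, for reasons that are unknown. Your embryos are mouse, and MEFs with FGF2 and IWR-1 are an established way to derive mouse epiblast stem cells. You are using the protocol on the material it was made for.

Plate the inactivated feeders on gelatin the day before dissection, and check that they form an even layer. Remove the extraembryonic tissue, give each epiblast its own well, and keep the medium concentrations in your existing protocol. Count the embryos that give compact, flat colonies, passage those cultures as usual, and confirm pluripotency markers such as OCT4 and SOX2 before banking them.

You have no need to bring in a second feeder type or another inhibitor. Book the animals and run the derivation as written.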